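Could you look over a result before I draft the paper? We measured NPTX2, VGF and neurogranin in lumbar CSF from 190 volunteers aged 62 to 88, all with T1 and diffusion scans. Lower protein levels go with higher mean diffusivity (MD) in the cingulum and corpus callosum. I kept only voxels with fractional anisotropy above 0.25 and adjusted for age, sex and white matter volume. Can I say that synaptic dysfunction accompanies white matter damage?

Refit with ventricular size before making that claim. Larger ventricles may dilute your proteins while raising MD through fluid contamination of voxels, and neither your anisotropy threshold nor white matter volume excludes this.

Regress total ventricular volume on intracranial volume and add the standardized residual to each protein's model in each tract, keeping the same volunteers. Report both protein coefficients with confidence intervals, plus the attenuation, 1 − (adjusted/original). A stable coefficient supports an association independent of ventricular size. One that shrinks substantially cannot be separated from ventricular enlargement, which may itself reflect real degeneration.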